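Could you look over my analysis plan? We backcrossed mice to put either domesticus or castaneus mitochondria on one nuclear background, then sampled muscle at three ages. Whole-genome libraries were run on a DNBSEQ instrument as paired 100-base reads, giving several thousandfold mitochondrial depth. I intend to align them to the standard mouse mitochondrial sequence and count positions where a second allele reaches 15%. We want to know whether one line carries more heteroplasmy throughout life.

Give each line its own reference before you count anything. The standard sequence is of domesticus type, so expect the castaneus line to score higher even if the biology is identical. Depth, strict mapping quality and your 15% cutoff do not prevent this.

Use your planned alignment to confirm each mouse's lineage on a coding-region tree. Pick a complete, clean mitochondrial sequence near the root of each lineage, and map every mouse to both, separately and with identical settings. Count mixed and missing coding positions, then compare the references within each line using a paired rank test. If both lines do worse on the other's sequence, you have evidence of reference bias. Fit your age and line effects using only the matched alignments, and report them with and without any excluded outliers.

Evidence across pipelines is thin, so let this swap show how large the effect is in yours. A difference that vanishes was probably an artifact, although that does not prove the lines equal. Surviving calls may still be nuclear copies or contamination.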